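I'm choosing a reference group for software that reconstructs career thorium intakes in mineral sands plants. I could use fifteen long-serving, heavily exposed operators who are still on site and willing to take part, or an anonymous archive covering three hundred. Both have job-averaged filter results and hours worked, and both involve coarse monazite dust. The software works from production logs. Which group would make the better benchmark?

Best answer: Ask how the reference values were obtained. Both sets are themselves calculations from workplace conditions. A model tuned to a proxy inherits that proxy's bias, and a larger reference set does nothing to reveal it.

Here the software could match the filters beautifully and still understate careers. In highly exposed mineral sands workers, bioassay can suggest triple or quadruple the air-derived intake, probably owing partly to sampling, grouping and breathing assumptions. The evidence is too narrow to supply a correction for your archive.

Take the fifteen, because you can check their records against the thorium they retain and excrete. Provided that the predicted signals are detectable, obtain repeated 24-hour urine ICP-MS results, subtracting the background in unexposed controls. Add lung counts if burdens should reach roughly 10–30 Bq. Convert to intake with ICRP Type S models over each career, varying particle size and dissolution rate, and compare like periods. While on site, verify the sampler's efficiency for that dust, whether people sharing a job really share an exposure, and how hard they breathe.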